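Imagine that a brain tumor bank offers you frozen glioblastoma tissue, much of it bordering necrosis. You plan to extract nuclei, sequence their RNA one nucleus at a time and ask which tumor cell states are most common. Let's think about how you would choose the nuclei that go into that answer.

Most of you would throw away anything over five percent mitochondrial counts. After all, a nucleus has no mitochondria. But in frozen anaplastic thyroid cancer, the majority of a sample can sit above that line, with probable malignant nuclei among them. We can't assume glioblastoma does the same, and with necrotic tissue we ought to look.

So run your pipeline twice, once at five percent and once at fifty. Take the nuclei that appear only in the second run and set them beside the others. Do they have comparable gene counts? Do they carry intronic reads? Can you name their lineage? Does inferred copy number mark them as tumor?

Those answers tell you what you were losing. They don't tell you why the mitochondrial RNA is there, so resist calling the cells dead.

Then decide. If you were losing many good nuclei, or the malignant fraction moves, ease the filter and show both versions. If you were shedding only junk, stay at five and have a pathologist check tumor content for losses both runs would miss.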